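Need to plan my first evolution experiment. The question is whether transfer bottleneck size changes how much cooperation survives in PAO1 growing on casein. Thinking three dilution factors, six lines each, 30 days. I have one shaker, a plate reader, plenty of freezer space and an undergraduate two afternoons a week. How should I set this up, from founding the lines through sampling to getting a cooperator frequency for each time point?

I'd use daily dilutions of 1:10, 1:100 and 1:1,000, freeze regularly, and score cooperators on skim milk and N-acetyl-L-glutamate (NAG) agar afterwards. Milk alone misses rpoS mutants, which make normal halos but cheat on a secreted aminopeptidase. They usually fail to grow on NAG.

1. Pilot for four transfers. Use 4 mL of M9 with 1% sodium caseinate, 1 mM MgSO4 and 0.1 mM CaCl2, at 37°C and 200 rpm. Sparse cultures lag on casein, so if 1:1,000 cannot recover, narrow the range or transfer everything every 48 hours.

2. Found the lines from six PAO1 colonies. Grow each in LB, freeze some, wash, equalise the OD and split across all three treatments. Protease-negative mutants usually emerge within a few weeks.

3. Transfer at the same time daily, arranging weekend cover now. Randomise positions, carry an uninoculated blank and record OD600. Refrigerate yesterday's tubes as a backup, and record extinctions as results.

4. Freeze every line in duplicate in 20% glycerol every five days.

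5. Score days 10, 20 and 30 first, filling in where frequencies change. Dilute and plate stocks directly onto LB, since regrowth shifts frequencies. Patch 100 randomly chosen colonies onto milk agar, 25 per plate, and onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% NAG, with wild-type, lasR and rpoS mutant controls. Read milk at 18 to 24 hours, before halos merge, and NAG at 24, counting marginal growth as negative. This takes about 220 plates of each, so book your undergraduate on consecutive afternoons to patch and read.

6. Calculate cooperator frequency as colonies positive on both plates over total scored, which is good to about 10 percentage points. NAG plates can miss partial rpoS mutants, so check a few isolates of every class, including cooperators. Cheats grow poorly alone on casein but gain when rare among producers.

Analyse lines as your replicates. These dilutions give about 3.3, 6.6 and 10 generations per transfer, so compare at matched generations too. Days 30, 15 and 10, respectively, all fall near 100 generations.

Dilution also changes starting density, and even 1:1,000 passes millions of cells, so this design mainly tests selection and mutation supply. If you mean bottlenecks that purge cheats by chance, start with 10% lasR mutants and pass roughly 5, 500 and 50,000 cells, regrowing all treatments in a medium that needs no protease before each casein round.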